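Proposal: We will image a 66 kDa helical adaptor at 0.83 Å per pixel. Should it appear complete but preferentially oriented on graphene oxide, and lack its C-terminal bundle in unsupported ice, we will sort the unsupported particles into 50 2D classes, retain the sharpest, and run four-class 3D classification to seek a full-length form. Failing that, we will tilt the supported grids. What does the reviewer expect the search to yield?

Review: The search for an uncommon form comes after a filter that rewards being common. Averages sharpen as members accumulate, so choosing by sharpness tends to preserve the majority and discard anything thinly represented.

With only 50 classes, bundle-bearing particles could be mixed into partial classes or thrown out with the blurred ones. I therefore expect mostly truncated volumes, even if a useful minority is whole. The authors would then declare the data empty and accept the signal loss of tilting, perhaps with the missing views already on disk.

I recommend searching in 2D instead. On evidence limited to one protein, it separates complete from partial molecules more accurately than 3D classification does. Return to every unsupported particle, rejects included, take out the heavily populated partial classes, and reclassify the remainder with more classes. Repeat until complete views stop appearing. Keep even sparse classes that show both secondary structure and the bundle. If their orientations complement those on graphene oxide, merge the intact sets, remove duplicates and refine, tightening the selection if the bundle weakens.

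Should this fail to supply the views, collect a trial set at 30–35°. Tilting has mixed results below 100 kDa, so require new, detailed views and a better map before extending it.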